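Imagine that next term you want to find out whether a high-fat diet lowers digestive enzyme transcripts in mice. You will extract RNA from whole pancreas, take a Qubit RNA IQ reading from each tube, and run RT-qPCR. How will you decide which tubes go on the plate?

Decide by electrophoresis. In neonatal pig islets, IQ can look respectable for badly degraded RNA, and the little evidence available says those samples amplify late. You could mistake that for lower expression. Whether mouse pancreas fools the score too is unsettled, so test it. Take your best and worst extracts, including degraded ones, and compare IQ, Bioanalyzer RNA integrity number and raw reference-gene Ct at equal input. Until IQ has flagged every bad tube, run traces on everything, and compare diets only at adequate, matching integrity.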